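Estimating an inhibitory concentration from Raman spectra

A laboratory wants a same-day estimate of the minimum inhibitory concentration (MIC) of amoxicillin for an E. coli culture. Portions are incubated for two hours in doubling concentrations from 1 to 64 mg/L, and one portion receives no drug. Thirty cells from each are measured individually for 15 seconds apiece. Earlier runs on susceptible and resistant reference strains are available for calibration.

Each spectrum in such a series comes from one bacterium responding in its own way. Near the MIC, roughly half of susceptible cells still look untreated. Among the rest, some gain intensity at the nucleic-acid bands (783, 1240, 1483 and 1574 cm⁻¹) and lose it at the protein bands (1125 and 1443 cm⁻¹), while others change in reverse. Dose mainly alters the proportions of these groups.

The mean spectrum therefore understates the response, making the culture seem more resistant than it is. Nor can a linear boundary separate two opposite groups from the group between them. The remedy is to judge cells singly with a curved boundary and combine the decisions afterwards.

1. Correct the background and normalise each spectrum over 650–1750 cm⁻¹.
2. For every cell, treated or not, calculate d = x − m, where x is its spectrum and m is the untreated mean for the same strain and day.
3. Run principal component analysis on the reference differences. Inspect histograms of the leading scores for two tails, and retain both.
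4. Label untreated susceptible cells "no effect" and those at inhibitory doses "effect", even if they look unchanged. Reserve lower doses and resistant strains for testing.
5. Fit a support vector machine to the full differences with K(d,d′) = exp(−γ‖d−d′‖²), choosing γ and the cost within training folds.
6. Classify the new cells and take a majority vote at each concentration. Start with eleven treated cells and eleven controls, subsampling both to see whether more are needed.
7. Estimate the MIC as the concentration where the majority becomes "effect". Allow about one doubling of uncertainty, and expect unstable votes just below it.

The procedure has had little testing across strains or laboratories. Validate it on withheld days and strains, confirm that resistant strains vote "no effect" below their MICs, and compare averaging on identical folds.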